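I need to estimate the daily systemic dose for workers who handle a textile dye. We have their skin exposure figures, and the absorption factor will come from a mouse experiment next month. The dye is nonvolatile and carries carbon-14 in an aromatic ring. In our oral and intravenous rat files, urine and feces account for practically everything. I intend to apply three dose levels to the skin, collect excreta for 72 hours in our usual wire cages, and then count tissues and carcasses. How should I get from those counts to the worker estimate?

First add expired-air collection, because wire cages could leave your worker estimate too low. Mice may metabolize even a nonvolatile, ring-labelled compound to CO₂ when rats scarcely do. At a low skin dose, something like a quarter of the absorbed label can leave this way. Oral mouse data would not set a ceiling on that loss.

1. Collect air at all three doses, particularly the lowest. Stop only if a full-length pilot under matching conditions shows negligible exhalation.
2. Put each mouse in its own sealed, flow-through glass chamber that separates urine from feces. Shield the application site from grooming.
3. Pull the exhaust through two isopropanol traps for organic volatiles, followed by two 1 N sodium hydroxide traps for CO₂. Keep all four on ice.
4. Replace them at 4, 8, 12, 24, 48 and 72 hours, counting each separately. Shorten the interval if label breaks through to the second of a pair.
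5. Add urine, cage rinse, feces, gut contents, tissues, remaining carcass, CO₂ and exhaled volatiles, then divide by applied activity. List washed site skin separately as potentially absorbable.
6. Look for 90–110% total recovery, and compare any shortfall with the amount absorbed. A large skin wash can make a poor balance look acceptable.
7. Run a dosed chamber with no mouse to detect evaporation, confirm CO₂ by precipitating barium carbonate, and check whether radiochemical impurity could account for the trapped percentage.

Then calculate systemic dose = daily amount on skin × absorbed fraction / body weight, using the skin loading closest to the workers'. Missing a quarter of the absorbed label would lower that answer by a quarter.

That magnitude rests on thin, variable evidence, and its cause is unsettled. Let your traps supply the value for this dye, since there is no general correction factor.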